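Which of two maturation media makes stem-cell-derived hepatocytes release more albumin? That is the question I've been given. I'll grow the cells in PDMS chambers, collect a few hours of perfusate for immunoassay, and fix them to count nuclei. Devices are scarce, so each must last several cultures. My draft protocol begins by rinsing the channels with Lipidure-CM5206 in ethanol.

I should replace that rinse with 0.5 wt% Lipidure-CM5206 in absolute ethanol/chloroform, mixed 1:9 by volume. The ethanol version can leave PDMS binding albumin the way it does with no coating, while the mixed solvent gives walls that hold less. I can't expect the error to cancel between media, because the weaker producer might lose a larger share of its output.

Chloroform is toxic, so this is hood work. I'll use a reject device to find a short contact time that doesn't warp or unbond the swollen PDMS. Thorough drying comes next, then 20 min in the autoclave at 120 °C.

The shortage of devices is manageable. This coating keeps albumin adsorption low across several cycles of fixing, washing in ethanol and heat sterilising. I'll watch each new culture for signs of fixative carryover.

My samples could fall well below the 0.23 mg/mL at which the benefit is known, so I'll pass a suitably dilute standard through an empty device to measure recovery. Both media will be tested in chambers coated from ethanol/chloroform.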